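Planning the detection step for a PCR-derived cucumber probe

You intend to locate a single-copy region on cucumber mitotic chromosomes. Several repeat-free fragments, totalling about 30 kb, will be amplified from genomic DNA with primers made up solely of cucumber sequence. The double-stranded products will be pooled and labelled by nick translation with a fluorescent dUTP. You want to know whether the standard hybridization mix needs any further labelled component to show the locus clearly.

The standard mix is right for this probe. Signal is lost through an incomplete set of detection oligos when a double-stranded oligo paint carries two shared artificial flanks. Its strands present four flank sequences, and on cucumber mitotic chromosomes four labelled secondaries give a brighter paint than two. Your fragments contain only cucumber sequence and have the dye built into both strands. They offer no artificial flanks, so secondaries have no part to play.

1. Amplify the fragments, confirm their sizes on a gel, purify them and pool them in roughly equal molar amounts.

2. Nick-translate the pool with the fluorescent dUTP according to the enzyme supplier's instructions, aiming for pieces of about 200 to 500 bp. Stop the reaction and remove the free nucleotides.

3. Prepare spreads from fixed, enzyme-digested root tips. Choose slides with well-separated metaphases and little cytoplasm.

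4. For each slide, combine 10 μL deionized formamide, 2 μL 20× SSC, 4 μL 50% dextran sulphate and about 50 to 100 ng of probe. Bring the volume to 20 μL with water.

5. Heat the mixture at about 90 °C for 5 minutes, then chill it on ice.

6. Denature the slides in 70% formamide in 2× SSC at about 70 °C for 2 minutes. Dehydrate them through cold 70%, 90% and 100% ethanol, and let them dry.

7. Apply the probe mixture, add a coverslip and hybridize overnight at 37 °C in a dark, humid chamber.

8. Remove the coverslip, carry out your usual post-hybridization washes and mount in antifade containing DAPI.

9. Photograph the DAPI and probe channels, and record the position of the paired chromatid signals on each homologue.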